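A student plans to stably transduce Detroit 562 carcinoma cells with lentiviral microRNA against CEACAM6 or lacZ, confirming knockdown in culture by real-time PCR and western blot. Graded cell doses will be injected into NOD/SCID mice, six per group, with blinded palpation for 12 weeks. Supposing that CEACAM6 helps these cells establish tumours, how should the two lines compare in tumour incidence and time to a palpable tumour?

Palpation tells me when a mass reaches a few millimetres, so it reflects both how many cells survive injection and how fast they expand. If CEACAM6 were irrelevant, I would expect similar incidence and latency at each dose, since the lacZ line shares the transduction and microRNA expression.

Could a real effect be hidden? The construct might be silenced, or poorly suppressed cells might take over. To erase the difference, though, that would have to happen almost immediately. Establishment depends heavily on the first days and weeks, when an integrated construct with verified knockdown should still work. Later escape could narrow the gap, but regrowth from a minority of cells itself takes time. Staining the harvested tumours for CEACAM6 would reveal it. I also wonder about high doses giving tumours in every mouse, but the graded doses and latency measurement cover that.

I therefore expect the CEACAM6 knockdown line to form tumours in fewer mice, need more cells to take, and become palpable later than the lacZ line. The incidence gap should be clearest near the limiting dose, while at high doses both lines may reach six out of six, with the knockdown tumours simply delayed.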